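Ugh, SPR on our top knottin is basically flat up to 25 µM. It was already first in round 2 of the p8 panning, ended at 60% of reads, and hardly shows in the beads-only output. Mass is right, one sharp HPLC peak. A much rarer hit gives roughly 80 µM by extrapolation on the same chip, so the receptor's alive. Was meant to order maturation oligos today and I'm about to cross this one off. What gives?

Don't cross it off. My best bet is a real but very weak binder that won through p8 avidity. Several hundred µM could look flat, and it might still mature further than your other hit.

- Titrate phage to a usable ELISA signal, then compete with each free peptide, up to 0.5 to 1 mM if soluble. Inhibition by the 80 µM hit suggests overlapping sites. Or test biotinylated peptide tetramerized on streptavidin.
- The wrong disulfide isomer also gives the right mass and one peak. If phage bind but tetramers don't, refold in glutathione redox buffer and retest.
- The phage could bind a tag or Fc absent from your beads-only control, so include an unrelated protein with the same tag.

Order oligos today for both hits, adding one NNK oligo per non-cysteine position of this one. Pan those pooled variants for two rounds with and without receptor, then sequence. Drop it if recovery and residue preferences match. Otherwise, randomize its untouched loops separately to gain contacts, keeping the selected loops fixed. Stay on p8, since p3 can lose weak binders, until improved clones exceed twice background in a p3 ELISA.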